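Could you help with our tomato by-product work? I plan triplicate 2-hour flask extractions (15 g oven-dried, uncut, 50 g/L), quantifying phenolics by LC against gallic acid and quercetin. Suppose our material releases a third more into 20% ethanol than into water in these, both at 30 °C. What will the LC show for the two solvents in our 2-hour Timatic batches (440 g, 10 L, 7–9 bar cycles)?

The main question is whether pressure cycling could erase the solvent difference. Cycles at 7–9 bar force liquid into dried tissue and renew it, which speeds wetting and transport but barely changes solubility or binding to the plant matrix. Ethanol's advantage would vanish only if it came almost entirely from faster penetration of the uncut pieces. Some may arise that way, but ethanol also dissolves flavonoids and releases adsorbed phenolics better, and those effects persist in the machine. With the same material and duration, modest narrowing is plausible and reversal is unlikely.

Loading also differs, at 44 g/L against 50 g/L. Neither is likely to approach saturation, so the extra solvent should mainly dilute both extracts by about 12%, leaving their ratio little changed.

The LC should therefore again show more phenolics in 20% ethanol, with roughly a third more than in water as the best estimate, provided the Timatic also runs near 30 °C. The main peaks should be similar, with ethanol favouring the less polar flavonoids. At equal yield per gram, concentrations would be about 0.88 times the flask values, although better penetration could raise both. The two scales are best compared in mg per gram of dry material.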